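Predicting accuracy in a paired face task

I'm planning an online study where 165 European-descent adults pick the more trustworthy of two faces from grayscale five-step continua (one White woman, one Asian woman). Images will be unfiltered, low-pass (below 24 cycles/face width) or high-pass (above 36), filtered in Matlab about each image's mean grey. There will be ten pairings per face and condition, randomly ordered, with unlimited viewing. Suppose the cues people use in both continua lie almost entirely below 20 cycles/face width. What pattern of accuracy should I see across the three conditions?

Start with what each filter leaves behind. A low-pass cutoff at 24 cycles/face width keeps essentially everything below 20, so those images retain the cues people use despite looking slightly blurred. A high-pass cutoff at 36 removes that band and leaves fine edges and texture, which on your assumption carry little useful information. Unlimited viewing cannot restore what has been removed.

A brightness shift could in principle muddy the comparison, since high-pass filtering normally discards the mean. However, you filter about each image's mean grey, so average luminance is preserved across conditions, and each participant sees all three on the same screen.

Ten pairings cover every pair in a five-step continuum. Wherever the cues survive, widely separated steps should be easier than adjacent ones, and the overall level will depend on how large your steps are.

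For both faces, you should see unfiltered and low-pass accuracy about equal and clearly above chance, with high-pass accuracy much lower, at or only slightly above 50%.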